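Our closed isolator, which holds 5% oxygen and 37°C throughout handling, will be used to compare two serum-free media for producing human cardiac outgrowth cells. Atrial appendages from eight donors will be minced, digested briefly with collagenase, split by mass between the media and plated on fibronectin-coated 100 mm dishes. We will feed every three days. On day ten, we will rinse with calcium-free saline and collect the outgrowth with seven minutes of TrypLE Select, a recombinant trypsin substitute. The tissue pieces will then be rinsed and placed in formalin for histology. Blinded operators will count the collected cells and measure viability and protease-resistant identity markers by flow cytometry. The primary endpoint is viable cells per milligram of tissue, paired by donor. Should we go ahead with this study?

What gets counted is the cells that come off a dish in seven minutes and still score as viable, divided by the mass of tissue plated. Reading that as the productivity of a medium assumes that collection treats both arms fairly, so the harvest deserves my closest look.

Could one medium leave cells more firmly stuck? It could alter matrix deposition, but the calcium-free rinse weakens cell contacts and washes away residual medium, and neither arm contains serum to inhibit the enzyme. The isolator keeps TrypLE at 37°C, where seven minutes is an ordinary, effective exposure. Moreover, the aim is production, so cells recoverable by a fixed harvest are the relevant yield.

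Would that exposure damage what is being measured? Proteases can clip surface proteins and make a population appear to lose its identity, but the chosen markers are protease-resistant. TrypLE is gentle over this interval, and viability is measured directly. Enzyme carried over on the explants might matter if they were replated for further harvests, but these pieces are rinsed and fixed, so no later growth depends on them.

Does the formalin itself threaten anything? Its vapor would harm cultures sharing a closed atmosphere, but nothing here requires opening it inside. Fixation follows collection, when the tissue no longer needs controlled oxygen, making it routine fume hood work.

Can eight donors support a comparison when outgrowth varies so much between people? Splitting each appendage cancels the donor's overall growth potential, while mincing spreads local differences in fat and fibrosis across both arms. With eight pairs, the 95% interval extends about 2.36 divided by the square root of eight, or 0.84 standard deviations of the paired differences, on either side. That can resolve a large, consistent advantage, which is the kind worth choosing a medium for, and blinding protects the counts.

I am fairly confident that the endpoint will compare these media fairly, and the study should go ahead as planned.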